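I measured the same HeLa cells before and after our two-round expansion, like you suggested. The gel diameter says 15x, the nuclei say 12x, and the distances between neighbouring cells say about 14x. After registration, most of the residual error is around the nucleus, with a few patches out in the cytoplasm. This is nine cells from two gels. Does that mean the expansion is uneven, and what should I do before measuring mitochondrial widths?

Yes, modestly. The nuclei are probably expanding less than their surroundings, a common result of incomplete homogenization. The 14x versus 15x gap matters less, since gel diameter is a rough measure.

For mitochondria, refit each cell using only cytoplasmic landmarks and a similarity transform, and use that scale factor. Exclude the perinuclear zone and distorted patches by a rule set beforehand, checking first whether those patches are just tears or poor landmark matches. Residuals of a few percent of the measured distance are normal.

If the patches persist in both gels or coincide with mitochondria, try longer denaturation or lighter fixation. Organelles can also expand differently from the surrounding cytoplasm, so for absolute widths, check a subset against pre-expansion STED or SIM with an outer membrane label. For comparisons, process conditions together and use at least three gels each.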